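Anything added to a living system can act through its substance as well as its special function. Leaf beetle larvae that lack a digestive enzyme survive better when fed a replacement, but boiled enzyme also helps, probably as easily reached food. An experiment sized for the whole benefit may thus be too small to detect the share due to catalysis.

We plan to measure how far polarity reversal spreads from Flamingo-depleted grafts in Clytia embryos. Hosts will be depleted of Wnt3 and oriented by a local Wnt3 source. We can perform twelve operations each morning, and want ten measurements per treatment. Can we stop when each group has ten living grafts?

A graft, like the enzyme, is material that can have effects of its own. An incompletely integrated one can become an aboral pole and reorient distant cells without the knockdown, probably through strain or altered adhesion. Counting all survivors could exaggerate Flamingo's reach.

The target must therefore be ten usable grafts. Before viewing basal bodies, reconstruct cortical actin in uncompressed embryos, and set aside protrusions, rosettes and smooth borders ringed by elongated cells. Their frequency is very uncertain, so pilot both knockdown and control grafts. If half pass, schedule twenty survivors per group. Place grafts far from the Wnt3 source, which masks reversal, and measure on the aboral side, confirming that oral and lateral neighbours stay normal.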